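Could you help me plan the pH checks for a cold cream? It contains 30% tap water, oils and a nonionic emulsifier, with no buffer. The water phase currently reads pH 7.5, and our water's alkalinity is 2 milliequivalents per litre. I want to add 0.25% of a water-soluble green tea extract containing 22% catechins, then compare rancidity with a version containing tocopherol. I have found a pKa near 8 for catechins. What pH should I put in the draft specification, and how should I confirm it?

A quick calculation from that pKa would put your cream near pH 6 to 7, which could be two or more units too high. It ignores 78% of the powder. Catechins keep best around pH 4 or below, so suppliers have reason to add acid, and a few percent could use up all your water's bicarbonate. Base the specification on the whole preparation.

First, check the supplier's documents for acidulants, carriers and solution pH. Such a low catechin content suggests a formulated blend.

Second, divide the dose by the water fraction. Your 2.5 g/kg divided by 0.30 gives about 8.3 g/L. At that strength, provisionally expect pH 4 to 4.5. This estimate rests on one commercial product whose added acid was inferred, so your brand may lower the pH much less.

Third, dissolve 0.83 g of your own lot in 100 mL of your tap water and measure the pH. This reading matters most, and you should have it before fixing any limits.

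Fourth, allow for changes in the water supply. Make the same solution in distilled water and, if it starts below pH 4.5, titrate it to 4.5 with standard sodium hydroxide. For a 100 mL sample, each millilitre of 0.1 M base represents 1 milliequivalent per litre. If the demand exceeds your water's alkalinity, currently 2 milliequivalents per litre, expect a pH below 4.5. If the demand is smaller, or the solution starts above 4.5, expect a higher value.

Fifth, hold some finished cream at 80 °C until it separates. Draw off the water, cool it to room temperature and read it beside water from an extract-free cream.

Finally, add an extract-free control acidified to the tea cream's pH to your rancidity comparison. Acidity affects metal solubility and catechin stability, so you could otherwise mistake a pH effect for a difference between antioxidants.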